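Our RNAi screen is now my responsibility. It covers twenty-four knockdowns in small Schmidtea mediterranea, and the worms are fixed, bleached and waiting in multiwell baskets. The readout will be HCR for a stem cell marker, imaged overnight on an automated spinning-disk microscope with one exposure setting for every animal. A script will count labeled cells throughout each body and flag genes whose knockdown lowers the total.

With a single exposure and nobody watching, a worm with a poorly stained middle could pass for a hit. The spinning disk cannot recover label that never got there, so preparation comes first.

Dipping every basket in proteinase K is tempting, but it would extend labeling inward while leaving cells nearly as faint. I want DEEP-Clear S1, which makes cells much brighter and staining more even through the body. The worms have no pigment left, yet they still benefit. Every basket gets 30 minutes at 37°C before prehybridization, with no enzyme, since that adds nothing further.

The plates must also leave the incubator after hybridization. Four 30-minute washes at room temperature should give about triple the signal of warm ones. I will include irradiated worms and a no-probe well to catch nonspecific labeling from the gentler washing.

For an overnight run, ProLong Glass will prevent drift. Scale S4 is out because it erases the fluorescence. Good signal does not prove that the script counts correctly, so I will hand-count deep slices from controls and apparent hits before ranking genes.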